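A tumour-type classifier trained on curated whole-genome mutations loses substantial accuracy on unfiltered calls, and a single sequencing artefact can cause most of that loss. Removing just that class of false call can close about four-fifths of the gap between unfiltered and filtered accuracy, with all other calls that fail quality filters left in. Assuming that the noise is diffuse then misleads, because it makes a highly effective single removal look pointless.

**What should I do for real predictions?**

Apply full quality filtering. Even where one artefact dominates, this can beat removing it alone by about five percentage points. Do not count on switching models, since attention networks, count-based networks and random forests all degrade on unfiltered calls.

**What does such an artefact look like?**

The established example is a false thymine-to-guanine substitution within guanine repeats. Your pipeline may have a different artefact, or no dominant one.

**Why does one class do so much damage?**

An untested explanation is that a recurring error pushes predictions consistently in one direction. Alternatively, the class may simply make up most of the false calls, and equally many scattered errors would do as much harm. So do not assume that scattered errors are mild.

**How do I check for a dominant artefact?**

To diagnose a collapse, score the same labelled tumours with a fixed model three ways: unfiltered, fully filtered, and unfiltered minus the failed calls of one substitution class. Start with the substitution and context most inflated relative to training data. If removal closes most of the gap, ensure your pipeline always excludes those calls. Otherwise, try other classes, then rely on broad filtering. If filtered accuracy is also poor, examine artefacts surviving the filters, mutation burden and cohort differences. This shows whether one class dominates, but not why.

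**How far does this hold?**

The four-fifths recovery is established for one attention network on one whole-genome pipeline, which does not tell you how often a single artefact dominates. Exomes, other platforms, formalin damage and germline contamination may behave differently, so filter those calls too.

**When is the usual approach right?**

Broad filtering is the right remedy when failed calls span many classes and no single removal helps. Predict from fully filtered calls either way, and when diagnosing a collapse, look for a dominant artefact before settling on diffuse noise.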